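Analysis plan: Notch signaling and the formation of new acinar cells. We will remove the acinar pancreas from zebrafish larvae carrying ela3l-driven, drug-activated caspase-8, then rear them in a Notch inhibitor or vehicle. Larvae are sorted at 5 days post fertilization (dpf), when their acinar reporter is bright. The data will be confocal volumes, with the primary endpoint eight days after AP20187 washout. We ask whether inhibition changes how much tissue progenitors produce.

Hold the sorted larvae until 7 dpf, then give 5 µM AP20187 until 9 dpf. At 5 dpf the pancreas is still dividing rapidly, and immature cells probably activate the transgene too late to die. Dosing then leaves around a twentieth of the tissue, which promptly regrows. An inhibitor effect could therefore reflect survivor division, and day 8 volume would not reveal this.

We will sample at 0, 2, 4, 6 and 8 days after washout, each following 48 hours of EdU, and divide volumes by those of age-matched unablated siblings given the same inhibitor or vehicle.

Before comparing arms, ablated vehicle larvae must show virtually no reporter-positive nuclei at days 2–4, almost no EdU-positive acinar cells through day 4, and reduced ela3l and trypsin mRNA. If labeled acinar cells are common, we will repeat with a later start.

We will then compare recovery over days 6–8. A ptf1a reporter will show the few spared ela3l-negative cells, which we will call the likely source, pending permanent lineage tracing.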